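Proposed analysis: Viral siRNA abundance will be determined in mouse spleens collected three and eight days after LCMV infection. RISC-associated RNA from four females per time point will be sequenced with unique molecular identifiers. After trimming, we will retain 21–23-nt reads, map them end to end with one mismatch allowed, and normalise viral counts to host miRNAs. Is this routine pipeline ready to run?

Reviewer's comment: Once a viral read passes the length filter, nothing further tests what it is. A boundary drawn around an expected product also encloses its near neighbours, and the product is overestimated accordingly. A box drawn around tubulin on a blot for glutamate chains does this: it takes in an unidentified protein, which flatters enzyme mutants that scarcely modify tubulin.

Your box takes in the longer members of an abundant family of LCMV 5′-end RNAs. These carry a non-templated G, remain after RISC purification, and appear to form mostly without Dicer. A change in their abundance between days would be reported as a change in siRNAs. You would get little warning, since the filter discards their telltale 20-nt peak and the mismatch allowance can swallow the G.

I would revise before running. Retain 18–32-nt reads and align locally, with up to three soft-clipped bases counted in the length. Check whether your reference already includes the G, then flag reads beginning with it at any segment end. Do not blank out those ends, as probable siRNAs are concentrated there. Give unflagged 21–23-nt reads per million host miRNA reads, and show the flagged count alongside, because the inflation is of unknown size and the exclusion may cost some true siRNAs.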